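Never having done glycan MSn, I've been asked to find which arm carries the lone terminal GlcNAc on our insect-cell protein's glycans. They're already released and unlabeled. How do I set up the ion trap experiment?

I'd use negative-ion MS2, which usually identifies the arm without derivatization. Desalt on graphitized carbon, eluting with 25% acetonitrile, then dry and infuse at about 5 µM in 50% methanol by nanospray.

For the likely composition, Hex3HexNAc3, select the deprotonated ion at m/z 1112.4, or 1258.5 with one fucose. Start with an isolation width of 2, normalized collision energy of 35% and 30 ms activation, averaging for a minute or two. Lower activation q to about 0.20 so the low-mass cutoff doesn't hide your diagnostic fragments.

Look for the D ion, which contains the branching mannose and the 6-arm, together with its water loss. A pair at m/z 526 and 508 puts GlcNAc on the 6-arm, while 323 and 305 support the 3-arm, the usual position in insect cells. Use MS3 to confirm doubtful peaks. Run standards of both isomers first, since a missing peak alone is weak evidence.

If both pairs appear, you may have a mixture. Reduce with sodium borohydride and separate by porous graphitic carbon LC-MS, using 10 mM ammonium bicarbonate and an acetonitrile gradient.

If negative-mode signal is poor, fragment the unreduced sodium adduct (1136.4, or 1282.5 with fucose), then 730, then 568. Assign the 3-arm only if the 90 Da loss is at least five times both the 60 and 120 Da losses, since it can also lead for the 6-arm by this route. Alternatively, permethylate and fragment the sodium adduct, looking for cross-ring fragments of the branching mannose that retain the 6-arm.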